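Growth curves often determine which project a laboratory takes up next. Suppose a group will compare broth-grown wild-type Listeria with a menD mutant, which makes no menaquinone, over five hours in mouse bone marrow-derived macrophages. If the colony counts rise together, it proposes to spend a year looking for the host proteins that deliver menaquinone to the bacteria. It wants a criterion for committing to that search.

Most people would add replicates and commit once the curves agreed. Yet this mutant multiplies normally for hours after rich broth and is impaired after menaquinone limitation, so agreement would not demonstrate host delivery.

Include both strains grown overnight in minimal medium with limiting menaquinone (25 ng/ml) and with ample menaquinone. Infect at equal viable counts, with and without a 50 μg/ml add-back, and measure multiplication from a post-entry count. If the limited mutant alone fails and add-back restores it, report a requirement dependent on prior supply and shelve the search.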